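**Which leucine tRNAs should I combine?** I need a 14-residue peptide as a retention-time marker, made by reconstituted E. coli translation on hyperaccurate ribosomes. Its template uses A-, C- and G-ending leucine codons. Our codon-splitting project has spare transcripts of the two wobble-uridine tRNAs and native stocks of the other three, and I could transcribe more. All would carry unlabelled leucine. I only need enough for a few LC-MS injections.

**Best answer**

Combining those stocks would set strong and weak readers against each other, and a strong contender can capture a place meant for another. In proteomics searches, for instance, a wrong sequence of the right mass can take a spectrum from the true peptide.

Native tRNAs can similarly invade transcripts' codons, even on hyperaccurate ribosomes, which exclude third-position G:A pairs but tolerate C:A. That is why all-transcript sets are preferred for splitting a box.

For invasion to change a product, though, the winner must deliver something different. All your contenders carry the same leucine, so the peptide and its retention time will be identical whichever wins. Combine the two transcripts with the three native stocks and make your marker.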